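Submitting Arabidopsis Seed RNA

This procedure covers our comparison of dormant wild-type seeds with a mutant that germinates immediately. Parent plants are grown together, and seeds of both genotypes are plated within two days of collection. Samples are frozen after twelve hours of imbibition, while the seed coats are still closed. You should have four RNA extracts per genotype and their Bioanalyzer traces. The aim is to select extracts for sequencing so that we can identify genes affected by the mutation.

1. Check the collection and plating dates. When only the nondormant group has spent months warm and dry, its RNA Integrity Number (RIN) can be about two units lower despite imbibition, confounding quality with dormancy. Here both genotypes are plated fresh, so no storage allowance is needed.
2. Require the normal RIN of at least 7 for both genotypes, because readiness to germinate does not itself justify an exception.
3. Repeat any failing extraction, since handling is the first suspect.
4. Submit passing samples together for standard libraries to limit batch differences.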